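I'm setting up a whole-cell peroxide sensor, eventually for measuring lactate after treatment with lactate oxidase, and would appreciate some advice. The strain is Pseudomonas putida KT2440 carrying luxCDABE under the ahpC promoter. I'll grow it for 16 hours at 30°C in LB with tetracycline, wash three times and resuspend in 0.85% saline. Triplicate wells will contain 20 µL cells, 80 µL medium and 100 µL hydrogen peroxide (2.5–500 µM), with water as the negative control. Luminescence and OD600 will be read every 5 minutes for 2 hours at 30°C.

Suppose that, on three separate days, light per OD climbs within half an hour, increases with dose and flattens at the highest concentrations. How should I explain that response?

The response has a natural route in this organism. Peroxide enters the cells and oxidises OxyR, which activates ahpC transcription. Making luciferase and its aldehyde-supplying enzymes then takes minutes to tens of minutes, which fits your timing, and the added medium supports that synthesis.

It is worth considering whether peroxide could raise light independently of the promoter, since luminescence also depends on reduced flavin, oxygen, ATP and NADPH. Catalase releases oxygen, for example, but your top dose would supply at most about 125 µM after the twofold dilution, giving only a transient boost. Direct chemical effects should also appear almost immediately, and oxidative stress tends to drain the reducing power that lux needs. Such effects would have to produce a substantial, graded rise developing over half an hour to replace induction as the explanation, which is unlikely. A constitutive lux strain would measure any small contribution.

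The flattening is less specific. OxyR activation and promoter output have a ceiling, but high peroxide can also restrain metabolism and protein synthesis. If your stated concentrations are those added, the wells reach only 250 µM, which catalase-positive P. putida should largely tolerate. Your raw light and OD traces will help here: continued growth with sustained light favours saturation, whereas an early dip or delayed rise at the top doses suggests some inhibition.

I would explain the result as dose-dependent, OxyR-mediated induction of the ahpC promoter, levelling off most likely because the response saturates, with peroxide removal by the cells also shaping the curve. Calibrate on the rising portion at a fixed read time, using final well concentrations. When you move to lactate, run lactate standards through the oxidase step in the sample matrix, with a no-enzyme control, so the calibration includes conversion efficiency and peroxide losses.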